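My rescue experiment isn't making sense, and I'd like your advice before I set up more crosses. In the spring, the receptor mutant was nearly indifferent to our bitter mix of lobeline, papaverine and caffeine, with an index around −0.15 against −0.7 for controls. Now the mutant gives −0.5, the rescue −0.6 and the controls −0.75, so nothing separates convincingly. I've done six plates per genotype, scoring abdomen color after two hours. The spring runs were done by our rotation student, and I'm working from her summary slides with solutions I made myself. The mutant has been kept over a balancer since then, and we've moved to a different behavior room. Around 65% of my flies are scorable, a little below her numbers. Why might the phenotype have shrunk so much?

First check which dye each of you put in the bitter mix. Papaverine can make indigo carmine less visible over time, so flies that ate a blue mix can look unfed and mixed feeders look red. That would lower your scorable fraction and make an indifferent mutant seem to avoid the mix, while controls, which eat little of it, barely change. If you used that pairing, repeat with sulforhodamine B (0.5 mg/mL) in the mix and indigo carmine (0.25 mg/mL) in plain sucrose, without swapping.

Otherwise, my best bet is that your bitter mix is effectively stronger than hers. Controls near their ceiling would barely change, while the mutant would start avoiding it through its remaining receptors. Get her notebook and check concentrations, salt forms, sucrose, solvent and starvation time. Her papaverine could also have been incompletely dissolved.

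Next, check the genotype. Balancer carriers among your mutants would pull the index toward controls, so confirm that you can reliably score the marker, and PCR the flies you actually test to exclude contamination. Accumulated modifiers are less likely over a few months. The new room or the dyes could also add a bias, which red against blue sucrose-only plates, run in darkness, will reveal.

Hold the crosses and test verified homozygotes against controls with fresh mix in red at full, one-third and one-tenth strength, six plates each, including her solutions if any survive. If the gap reopens on dilution, test the rescue at that dose with 10 to 12 plates per genotype, scored blind. If it returns at full strength, suspect your earlier dye assignment, sorting or solutions.

If neither happens, test each compound separately and put the allele over a deficiency. Your rescue hasn't failed yet, because a gap of 0.25 is probably too narrow to judge it with six plates.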